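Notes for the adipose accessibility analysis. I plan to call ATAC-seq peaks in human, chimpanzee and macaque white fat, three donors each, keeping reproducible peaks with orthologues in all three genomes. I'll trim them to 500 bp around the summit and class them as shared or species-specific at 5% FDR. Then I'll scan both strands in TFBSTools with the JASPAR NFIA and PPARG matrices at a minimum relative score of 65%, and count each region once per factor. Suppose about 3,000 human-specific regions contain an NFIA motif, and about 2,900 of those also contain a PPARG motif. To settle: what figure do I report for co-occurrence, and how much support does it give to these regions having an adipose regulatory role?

Dividing 2,900 by 3,000 gives me about 97%, but I need to know what the scan would return for sequence with no adipose role. The innocuous-looking step is the 65% threshold. In TFBSTools, a relative score is a position between the matrix's worst and best possible scores, so 65% is neither a confidence level nor a demanding match. It admits sequences with several poor positions.

Each 500 bp region, scanned on both strands, offers nearly 1,000 chances to match. A chance rate of only 0.35% per position gives about 3.5 hits per region, and hence a roughly 97% probability of at least one. Rates of that order are entirely plausible at such a loose threshold, even for the fairly long PPARG matrix. The short NFIA motif should match more readily still, so requiring it hardly selects anything. Counting each region once then erases the distinction between one feeble match and several excellent ones.

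Does the earlier filtering help? Reproducibility, orthology and differential testing support the accessibility calls, but do nothing to lower the chance match rate. For the overlap to be informative, comparable background sequence would need a clearly lower rate. I expect shared peaks, peaks from unrelated tissues and shuffled sequences all to be near saturation too.

I would record 97% only as the fraction of NFIA-matching regions with a PPARG match at this permissive threshold, alongside its background rate. By itself it gives essentially no support for co-occurrence beyond chance or for an adipose regulatory role. Rescan with a calibrated threshold, such as a per-site p-value of 0.0001, and report the co-occurrence odds ratio and enrichment relative to GC-matched, equal-width shared and non-adipose peaks. Overlap with adipocyte PPARG and NFIA binding data would provide more direct support. The regions may well be functional, but this figure cannot show it.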